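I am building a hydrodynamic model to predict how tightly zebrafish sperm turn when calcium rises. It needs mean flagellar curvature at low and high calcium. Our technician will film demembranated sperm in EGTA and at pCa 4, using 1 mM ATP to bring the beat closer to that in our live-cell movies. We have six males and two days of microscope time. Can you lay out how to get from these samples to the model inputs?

The combination of 1 mM ATP and pCa 4 is what needs attention. Demembranated zebrafish sperm do beat faster as ATP rises, but a shrinking share of them start at all. In high calcium, as little as 150–200 µM can prevent beating, so you risk having no waveform for your turning state. Movement in EGTA would give no assurance against this.

Spend the first session choosing ATP.

1. Your base solution is 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Remove membranes in 20 volumes of base plus 0.1 mM EGTA. Hold the sperm on ice and replace them after an hour.
3. Transfer samples into 10 volumes of base containing either 0.1 mM EGTA or 0.1 mM CaCl₂. Begin with 50 µM ATP, then test 100, 150 and 200 µM. Keep ADP at 50 µM to reduce differences in frequency.
4. Tally beating cells and measure frequency as separate outcomes. Let the largest steadily beating fraction in calcium decide, however slow the beat. Around 50 µM is likely, but support for that figure is narrow, so trust your own counts.

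Use the second session to collect both conditions at that concentration.

5. Record sperm with stuck heads and free tails at roughly 100 frames per second.
6. Trace a minimum of five frames through one cycle, pool the tangent angles, and regress them on arc length: θ(s) = κs + b. The magnitude |κ| is your curvature input.
7. Inspect the residuals. If they are skewed, fit flagellar regions separately and let the model's curvature vary along the tail.

Expect nearly symmetric beating in EGTA and slower, more lopsided beating in calcium. State the fraction beating with each curvature estimate. Take physiological frequencies from your live-cell movies, because these preparations run much more slowly.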